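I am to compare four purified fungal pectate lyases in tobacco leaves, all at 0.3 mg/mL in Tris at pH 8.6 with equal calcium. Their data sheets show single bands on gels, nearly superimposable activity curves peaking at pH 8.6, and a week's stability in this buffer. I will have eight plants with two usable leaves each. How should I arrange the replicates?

Several enzymes are sharing one condition, and replication would only entrench any favouritism in it. But a condition can play favourites only when the candidates want different things. With a mixed set of lyases that happens: an acid-preferring one can macerate within hours at its own pH and hardly mark a leaf near neutrality.

My four have matching measured curves, and the buffer sits at their common peak. None is handicapped, so the shared Tris is adequate.

I'll put all four and the usual buffer-only patch on every leaf, rotating positions. I'll score softening at five hours and then daily for a week, average each plant's two leaves, and analyze eight replicates with plant as the block.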